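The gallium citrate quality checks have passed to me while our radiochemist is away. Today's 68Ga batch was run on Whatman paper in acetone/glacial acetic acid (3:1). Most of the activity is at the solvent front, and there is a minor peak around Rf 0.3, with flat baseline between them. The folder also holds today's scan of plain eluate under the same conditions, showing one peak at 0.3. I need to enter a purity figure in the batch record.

The word Whatman makes me stop and think. When that paper is developed in aqueous acetate, unlabelled gallium can separate into a slow peak and a fast one, and the fast one ends up underneath gallium citrate. The calculated purity is then too high.

That concern belongs to a particular pairing of paper and solvent, though, and our tank contains acetone and glacial acetic acid. In this mixture I expect free gallium at about Rf 0.3 and product at about 1, which is what I have. Reports on these separations do not all agree, so anyone using one should look at a local eluate control. Ours is already in the folder, and it has no activity at the front. I have no reason to change strips or repeat the run.

I will place the boundary on the flat stretch between the peaks and use counts corrected for background and decay. Purity is the front region divided by the whole strip, multiplied by 100. If that exceeds our 95% limit, I will record this test as passed.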